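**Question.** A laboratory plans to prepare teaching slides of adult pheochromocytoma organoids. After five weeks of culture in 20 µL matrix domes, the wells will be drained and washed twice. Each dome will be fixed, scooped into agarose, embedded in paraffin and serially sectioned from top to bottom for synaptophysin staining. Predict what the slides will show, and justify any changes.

**Model answer.** Sections can easily miss small objects, but cutting serially through the block deals with that.

The weakness comes earlier, when material is separated into kept and discarded portions. If the target tends to enter the discarded portion, the final preparation represents whatever remained. Similarly, precipitating serum proteins with solvent can weaken metabolite signals, probably because some metabolites are thrown out with the protein.

In these cultures, organoids can grow outside the dome from about two weeks, so draining and scooping may lose them. Inside, a cellular web contracts at around four weeks. The slides will probably be dominated by this dense cluster, which could be labelled a giant organoid. Staining would not expose the mistake, since both express similar markers.

The laboratory should collect from the whole well. It should locate the organoids with a 4× wall-to-wall scan, and check all medium removed at feeds. At harvest, it should save the medium and rinse organoids off the floor before touching the dome, then rescan for any left behind. Organoids and dense clusters should go into separately labelled blocks.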